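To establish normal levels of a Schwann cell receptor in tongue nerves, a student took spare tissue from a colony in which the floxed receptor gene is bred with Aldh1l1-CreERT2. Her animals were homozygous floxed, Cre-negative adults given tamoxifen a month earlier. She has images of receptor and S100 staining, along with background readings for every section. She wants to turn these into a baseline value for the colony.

Each pixel records specific staining plus background, so receptor signal equals mean intensity inside the S100 outline minus background.

Deletion would multiply that signal by a factor below one. This is expected in induced Aldh1l1-CreERT2 carriers, because the driver can reach tongue Schwann cells. Her animals lack Cre, however, so the recombined fraction is zero and the factor is exactly one.

She can therefore calculate the baseline as usual. She should subtract background from each nerve, average the nerves within each mouse, and report the mean and spread across mice.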